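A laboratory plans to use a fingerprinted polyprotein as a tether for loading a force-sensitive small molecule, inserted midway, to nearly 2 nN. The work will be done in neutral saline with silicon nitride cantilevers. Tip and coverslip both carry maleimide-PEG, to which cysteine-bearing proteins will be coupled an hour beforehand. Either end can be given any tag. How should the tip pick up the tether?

It is natural to choose the strongest joint available. But this joint also governs the treatment of every link in series with it. One that releases allows its neighbours to be loaded again, and one that cannot release forces a break on the first attempt. Wherever earlier loading strengthens a neighbour, upgrading the joint can weaken the assembly.

Here the neighbours are the two maleimide-thiol anchors. If they fail before the inserted molecule responds, that molecule could be wrongly classed as insensitive to force.

On untreated anchors, expect covalent SpyTag/SpyCatcher pickup to give a lower maximum than the roughly 2 nN available from Fgβ/SdrG. Stretching promotes hydrolysis of the adduct's succinimide ring, leaving a stronger linkage. Reversible pickup probably accumulates these conditioned anchors, while covalent pickup tests them still closed.

Use Fgβ/SdrG, therefore, and confirm in a pilot that enough single tethers reach the target. Should covalent pickup become necessary, try hydrolysing the adducts in mildly alkaline buffer after conjugation. Treat both tip and coverslip, because one untreated end can limit the tether. This remedy needs validation: check that the fingerprint and the insert survive, and compare treated with untreated anchors at matched loading rates.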